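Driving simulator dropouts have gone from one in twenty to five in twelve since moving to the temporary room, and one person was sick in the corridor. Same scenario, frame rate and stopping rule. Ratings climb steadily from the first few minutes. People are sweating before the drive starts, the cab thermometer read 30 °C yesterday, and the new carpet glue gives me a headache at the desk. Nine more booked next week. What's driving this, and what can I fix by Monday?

Heat is the likeliest driver, since people sweat before driving, with glue fumes probably adding to it.

1. Ask facilities or your safety officer today to check the adhesive and ventilation. Your headache is reason enough to work elsewhere meanwhile.
2. Flush the room with outdoor air all weekend, as air conditioning alone won't clear fumes.
3. Get the cab to about 20 °C with a portable air conditioner vented outside, and aim a fan at the driver.
4. Before anyone arrives, run everything for an hour and recheck temperature and smell. If heat, odour or headaches persist, move rooms or postpone.

Take ratings on arrival and after five minutes parked. Symptoms while parked implicate the room, while continued sickness only when driving means checking screen alignment and viewing distance after the move. Flag those twelve sessions for analysis.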